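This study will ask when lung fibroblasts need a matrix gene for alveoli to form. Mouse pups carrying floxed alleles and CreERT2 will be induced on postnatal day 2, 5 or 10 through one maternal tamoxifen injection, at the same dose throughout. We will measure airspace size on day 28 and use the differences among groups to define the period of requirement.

Quantify target deletion in lung fibroblasts for every induction day before comparing airspaces. With this dosing route, measured Pkd1 deletion in kidney shrinks from roughly a quarter of alleles after induction in the first two days to about 1% after days 8–10. Should our gene behave similarly, nearly unrecombined lungs would mimic the end of a developmental requirement.

**Sampling.** Each induction day will contribute about three Cre-positive flox/+ pups from different litters. We will isolate fibroblasts from these and uninduced controls on day 28.

**Estimation.** Duplex droplet digital PCR will give R, the ratio of copies inside to outside the floxed segment. Percent deletion equals 200 × (1 − R/R0), with R0 taken from wild-type DNA.

**Confirmation.** Retained excision circles make this estimate too low, so every group will also have a calibrated recombined-junction count. For day 10, we will design for 1% or less, pooling wells to 100 positives and taking the detection limit from undeleted DNA.

**Decision.** If deletion is adequate and similar, we will test for a stage effect. Otherwise we will revise dosing or timing and remeasure first.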